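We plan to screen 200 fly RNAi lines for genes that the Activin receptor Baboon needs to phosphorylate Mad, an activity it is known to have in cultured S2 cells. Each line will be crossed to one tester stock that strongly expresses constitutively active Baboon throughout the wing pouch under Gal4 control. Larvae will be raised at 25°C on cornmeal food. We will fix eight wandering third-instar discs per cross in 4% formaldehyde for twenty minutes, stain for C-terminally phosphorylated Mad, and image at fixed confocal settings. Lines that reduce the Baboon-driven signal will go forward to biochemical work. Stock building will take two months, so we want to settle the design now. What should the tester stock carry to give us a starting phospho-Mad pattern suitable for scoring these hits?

The obvious tester carries only a pouch driver and activated Baboon. That assumes the receptor will phosphorylate Mad in a disc as it does in S2 cells, and that the resulting signal can be distinguished from the normal pattern.

Fixation and staining are unlikely obstacles, since these conditions suit phospho-Mad. Ligand supply is irrelevant to a constitutively active receptor, and Gal4 works well at 25°C. Dpp signaling through Thickveins produces the same epitope, but mainly near the compartment boundary, leaving the lateral pouch available for scoring. Removing that input would severely compromise pouch growth.

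Substrate competition is harder to dismiss. Baboon's preferred substrate is Smad2, encoded by Smox, and the balance of receptor, Smad2 and Mad in cultured cells need not hold in discs. Endogenous Smad2 could occupy the receptor, while activated Smad2 could also alter growth and BMP signaling through transcription. Strong receptor expression does not guarantee escape from either effect. The simple tester therefore risks showing little ectopic phospho-Mad, leaving nothing to suppress. Depleting Smad2 should relieve both problems and reduce hits that act merely through its transcriptional targets.

The tester should carry nubbin-Gal4, UAS-activated Baboon and UAS-Smox RNAi, maintained over a larvally marked Gal80 balancer so that expression begins only in the scored progeny. The expected pattern is phospho-Mad across the pouch, with hits reducing the lateral signal while sparing the central Dpp-dependent stripes. Confidence is fairly high that Smox knockdown will help, but only moderate that the contrast will reveal partial suppressors.

Two precautions are worthwhile. Before the full build, use quick crosses to compare activated Baboon, Smox RNAi and both together, confirming that the lateral signal requires the receptor. In the screen, use a neutral RNAi cross as the baseline, so that Gal4 dilution by an extra UAS construct is not scored as suppression.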